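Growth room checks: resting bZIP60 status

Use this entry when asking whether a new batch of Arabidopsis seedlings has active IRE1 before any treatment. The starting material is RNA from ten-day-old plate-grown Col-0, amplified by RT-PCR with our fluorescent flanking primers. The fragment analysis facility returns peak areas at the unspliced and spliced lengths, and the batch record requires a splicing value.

1. Amplify genomic DNA replicates alongside, matching unspliced input and cycling, because PCR through the double hairpin can create spliced-length product without any splicing. Water blanks cannot reveal this.
2. Subtract their spliced-position signal, because it may account for everything seen in resting seedlings.
3. Record a positive only beyond three standard deviations above mean background, since the artifact varies.
4. Test template dilutions. If the unspliced peak saturates, enter background-corrected copies per microgram from a spliced RNA standard curve, because saturation inflates percentages.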